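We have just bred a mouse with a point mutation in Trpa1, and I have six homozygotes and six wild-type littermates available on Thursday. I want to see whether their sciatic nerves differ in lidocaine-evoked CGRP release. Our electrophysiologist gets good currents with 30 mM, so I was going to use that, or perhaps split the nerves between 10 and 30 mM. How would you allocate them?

Put every nerve at 10 mM, where a nonfunctional TRPA1 should cost you upwards of 90% of release. Going to 30 mM weakens the wild-type response and brings in secretion that bypasses TRPA1 and TRPV1, partly using intracellular calcium. Your genotypes could become indistinguishable, so splitting wastes tissue.

Dissolve anhydrous lidocaine hydrochloride at 2.71 mg/mL in gassed, calcium-containing synthetic interstitial fluid, at pH 7.4. After washing, stimulate once for five minutes at 32°C. Subtract the preceding five-minute baseline, average the two nerves from each mouse, and compare genotypes by Mann–Whitney test.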